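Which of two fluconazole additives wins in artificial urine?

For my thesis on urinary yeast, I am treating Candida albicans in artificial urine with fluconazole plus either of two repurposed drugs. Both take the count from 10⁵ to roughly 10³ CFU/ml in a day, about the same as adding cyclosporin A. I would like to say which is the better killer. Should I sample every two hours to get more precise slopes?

Spend those plates on days two and three. More precise early slopes cannot tell you what the remaining thousand cells per milliliter will do. With fluconazole, one partner may allow them to grow back while another, equally good at 24 h, takes them below detection. Matching cyclosporin A is no reassurance, since its early effect can give way to proliferation.

Run replicates with no-drug and single-drug controls, sampling at 0, 24, 48 and 72 h however clear the tubes look. Wash the cells, restore the sample volume and spread 100 µl neat, plus serial dilutions, on agar without drug.

The winner has the larger value of log₁₀(starting count/72 h count), and a value of three or more is conventionally fungicidal. Also report how many logs each culture climbed from its minimum, judged against replicate scatter. If both finish under 10 CFU/ml, call it a draw and try plating more volume.

The evidence for regrowth is thin and comes from rich medium. Your late samples will show whether it happens in artificial urine.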